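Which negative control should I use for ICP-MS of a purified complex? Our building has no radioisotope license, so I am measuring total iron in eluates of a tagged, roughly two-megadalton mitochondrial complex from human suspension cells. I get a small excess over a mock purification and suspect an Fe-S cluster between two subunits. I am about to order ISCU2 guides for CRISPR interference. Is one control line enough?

Aim your guides at the subunits that ligate the cluster, covering all sites and keeping the tag on another subunit. Losing ISCU2 makes cells hoard iron in mitochondria, and ICP-MS cannot distinguish co-purifying aggregates from cofactor. Your reading could go up despite losing a real cluster.

After subunit depletion, confirm that lysate iron per milligram is unchanged and the bait is still recovered. Then see whether eluate iron per milligram of input drops toward the mock. Results vary between labs, so check lysate and mock-eluate iron under ISCU2 knockdown before trusting that control.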